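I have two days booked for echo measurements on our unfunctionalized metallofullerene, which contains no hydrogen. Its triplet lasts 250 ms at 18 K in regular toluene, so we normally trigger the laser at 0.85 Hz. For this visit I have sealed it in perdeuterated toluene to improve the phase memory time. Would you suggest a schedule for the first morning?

Spend the first hour remeasuring the lifetime. Your triplet decays at only 4 s⁻¹, and solvent deuteration could remove roughly 1 s⁻¹ of that without altering the molecule. Your usual rate would then leave extra triplets at each flash.

Budget for a lifetime about a third longer, say 350 ms, although support for that estimate is limited. Running at 0.3 Hz, follow the echo for 2 s after the flash and fit the slow absorptive decay once the spins have thermalized. Then space flashes at least 4.6 measured lifetimes apart for about 1% carryover.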